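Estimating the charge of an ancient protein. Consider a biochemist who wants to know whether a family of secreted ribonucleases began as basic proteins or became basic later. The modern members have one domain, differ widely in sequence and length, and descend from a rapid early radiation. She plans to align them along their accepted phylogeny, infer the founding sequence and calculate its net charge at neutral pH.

The calculated charge inherits errors in the ancestor, so the aligner matters. In simulated divergent, indel-rich, star-like families, a correct guide tree makes near-root ancestors less accurate with PAGAN and Clustal Omega, but more accurate with PRANK. MAFFT L-INS-i and E-INS-i recover them best. For real proteins, take this ranking as the starting assumption: supply the tree to PRANK, and withhold it from PAGAN and Clustal Omega at this depth. The biochemist should align with L-INS-i, reconstruct on her phylogeny from the unedited alignment, and calculate the charge of that sequence.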